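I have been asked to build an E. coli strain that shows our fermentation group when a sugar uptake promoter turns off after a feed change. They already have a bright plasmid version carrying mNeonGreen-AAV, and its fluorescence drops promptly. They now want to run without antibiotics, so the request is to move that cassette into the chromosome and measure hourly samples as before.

Integration leaves me with just one copy. The AAV degradation tag could then erase the signal even from a strong promoter, probably because the smaller protein supply is destroyed before maturing. I will start with the milder ASV tag. Although it is called slow, mNeonGreen is so sensitive to tagging that I expect a half-life of roughly an hour.

That guidance comes from Salmonella, and experience elsewhere is mixed. I will therefore check brightness against nonfluorescent cells and an untagged integrant, then block translation and time the halving of the tagged-to-untagged ratio.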